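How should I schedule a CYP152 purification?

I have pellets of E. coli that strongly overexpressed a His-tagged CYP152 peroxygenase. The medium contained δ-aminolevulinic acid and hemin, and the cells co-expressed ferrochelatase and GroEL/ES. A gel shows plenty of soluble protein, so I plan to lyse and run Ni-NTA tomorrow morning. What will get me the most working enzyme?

Best answer: Allow an extra day. Despite those supplements, about half your enzyme may lack heme, and much of that can still bind it after lysis.

Clarify the lysate, measure total protein, and add 0.02 mg hemin per mg protein. Incubate for 16 hours, preferably cold and dark. Centrifuge, run Ni-NTA and desalt, which also clears excess hemin. Expect roughly 75% occupancy and 1.5 times as much holoenzyme.

Evidence across the family is limited, so purify an untreated aliquot too and compare occupancy and total activity. Already well-loaded enzyme will gain little.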